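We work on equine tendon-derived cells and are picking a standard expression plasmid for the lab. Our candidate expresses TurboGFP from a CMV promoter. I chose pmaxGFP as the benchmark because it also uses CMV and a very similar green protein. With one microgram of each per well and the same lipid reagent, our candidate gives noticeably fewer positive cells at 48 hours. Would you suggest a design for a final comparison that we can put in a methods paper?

The most important change is to make the two green proteins identical. Similarity is not enough here. The pmaxGFP protein aggregates, and exchanging it for nonaggregating TurboGFP tends to lower the signal per cell. Weakly expressing cells then fall below your gate, so the benchmark can appear to transfect better even with a matching promoter. More replicates of your present design would just reproduce that bias.

Here is the plan I would follow.

1. Remove the GFP from pmaxGFP and insert the TurboGFP from your candidate, carrying over its translation start context. Keep it as the sole gene on the message in both plasmids.
2. Prepare four samples of tendon cells: the candidate (A), the recloned benchmark (B), the original benchmark (C), and a nonfluorescent plasmid to define the negative gate.
3. Dose by moles. If C gets one microgram, each other plasmid gets one microgram multiplied by its length divided by the length of C.
4. Run the full set on several different days. Culture and reagent conditions can produce twofold swings, so compare only samples transfected together.
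5. Calculate A/B and B/C for percent positive and for intensity. Choose your plasmid on A/B, which isolates the vector. B/C isolates the reporter. Your current figure, A/C, multiplies the two together.
6. Should A equal B while both lag behind C, conclude that the reporter insert caused the difference. Should A lag behind B, investigate the promoter and intron first, since two CMV vectors can differ in whether they have an intron.
7. Show the histograms, noting any overlap of positive and negative cells. Describe a difference as one of uptake only if an independent assay, such as qPCR for plasmid in isolated nuclei, supports it.

The reporter effect rests on little published evidence, and stable aggregates are only a possible cause. Include B/C in the paper so that readers can see how large it is in your cells.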